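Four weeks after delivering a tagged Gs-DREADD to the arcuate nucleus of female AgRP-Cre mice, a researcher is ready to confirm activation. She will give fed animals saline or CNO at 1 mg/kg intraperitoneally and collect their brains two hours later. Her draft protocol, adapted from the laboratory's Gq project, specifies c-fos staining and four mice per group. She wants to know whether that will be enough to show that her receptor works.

**1. What should she expect from her draft if the receptor works?**

She should expect a c-fos difference near zero. In AgRP neurons, Gs can raise phosphorylated CREB (pCREB) and promote days of feeding without detectably inducing c-fos. Gq induces c-fos without detectably raising pCREB, so neither its marker nor its group size transfers.

**2. What should she measure, and in how many mice?**

She should score each mouse as 100 × (tagged cells with pCREB) / (all tagged cells), adding a reporter-only group given CNO. A pilot supplies the pCREB difference, Δ, and the standard deviation between mice, σ. About 16(σ/Δ)² + 1 mice per group gives 80% power at two-sided α = 0.05. If σ were three quarters of Δ, she would need ten.

**3. Could she conclude from flat counts that Gs never induces c-fos?**

No. Existing evidence is thin, and other times, constructs or cell types may differ, so she should pilot both markers. Even for her own conditions, she needs a Gq positive control and a confidence interval for the c-fos difference that falls inside a margin chosen beforehand.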